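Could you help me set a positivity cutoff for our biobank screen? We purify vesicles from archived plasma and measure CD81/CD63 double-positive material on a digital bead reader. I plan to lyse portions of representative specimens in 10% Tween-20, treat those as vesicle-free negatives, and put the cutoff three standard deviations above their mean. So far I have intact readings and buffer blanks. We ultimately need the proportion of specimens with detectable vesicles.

Change how you make the negatives first. Tween-20 can raise this signal, approaching threefold at 15%, probably because membrane fragments still carry both proteins and are counted separately. Your cutoff could exceed most intact readings and make good specimens look empty.

1. Prepare paired aliquots without detergent, and sonicate one of each pair for about 20 minutes while keeping it cool.
2. Establish the timing on a pool first, using 0, 5, 10, 20 and 30 minutes. At equal inputs, calculate (sonicated − blank)/(intact − blank) from average enzymes per bead. Take the first time on the plateau near zero.
3. If you can, check each antigen with a single-protein assay to exclude epitope loss.
4. Calculate your mean plus three standard deviations from the verified negatives, then count the intact specimens above it.

Support for this treatment is limited to little material and one antibody pair, so confirm that your archived specimens really approach the buffer blank. Investigate any that stay high before letting them define the cutoff.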